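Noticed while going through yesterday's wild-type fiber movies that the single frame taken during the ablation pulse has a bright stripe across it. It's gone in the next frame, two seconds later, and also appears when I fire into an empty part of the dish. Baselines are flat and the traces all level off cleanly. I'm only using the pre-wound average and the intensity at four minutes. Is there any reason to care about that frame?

No, you can ignore it. The stripe is almost certainly light from the ablation pulse reaching the detector while those lines of the image were being acquired. Seeing it when you fire into an empty area is the right control, and shows that it doesn't come from the fiber. With flat baselines and clean plateaus, there's no reason to change the setup or repeat anything.

Just make sure the pre-wound average ends on the frame before the pulse, since including the stripe could inflate your baseline. If you plot full traces or fit kinetics later, omit that frame from every movie by the same rule, keeping the original timestamps and raw files.

The stripe is also a handy marker for time zero, so you can count your four minutes from it. If you automate the analysis, a spike in a cell-free region that the stripe crosses will find the wound frame for you.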